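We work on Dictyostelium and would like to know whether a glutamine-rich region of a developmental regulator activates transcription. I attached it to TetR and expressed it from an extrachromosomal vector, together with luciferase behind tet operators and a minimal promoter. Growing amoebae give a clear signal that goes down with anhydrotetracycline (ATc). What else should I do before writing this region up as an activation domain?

Find out how much light TetR produces without your region. ATc takes both off the DNA at once, so the decrease cannot tell you which was responsible. In Plasmodium berghei, unfused TetR can account for essentially all of a fusion's signal. That is known for one reporter design and may not apply to amoebae, so check directly.

1. Build TetR-only and fusion strains as single-copy integrants, keeping the locus, promoters and reporter the same. Extrachromosomal copy number is too variable for this comparison.
2. Check on a blot that the two proteins are similarly abundant.
3. Include untransformed cells for background, a fusion strain with no operators, and constitutive luciferase for scale.
4. Assay equal numbers of cells at the same growth stage, with and without ATc.
5. Divide the untreated fusion signal by the untreated TetR-only signal, after subtracting background from each. If TetR-only is barely above background, report their difference.

Describe the region as an activation domain if it significantly beats TetR-only over independent experiments. Otherwise, report no detectable contribution. Give the ATc response separately.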